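When someone wearing glasses puts on a Vive Pro Eye, the glasses tend to fold the rubber light-blocking flaps at the bottom of the headset against its lenses. This covers eye tracker illuminators but only sometimes blocks the wearer's view, so a clear display does not rule it out. If you blame a failed calibration on the prescription or coatings, you risk excluding someone you could have tracked.

Calibration generally succeeds once the flaps are folded down. Glasses and headset lenses also tend to fog, mostly in the cold and in the day's first session, and less so after the headset warms up. These points rest on informal experience, and face masks may worsen the fog. Blocked illuminators and fog are plausible explanations for failed calibration, though simply reseating the headset and retrying could also explain the recovery.

1. Let the headset warm up. No duration is established, so check that the glasses and headset lenses stay clear when worn.
2. Fold the flaps down while fitting the headset, check that they stay off the lenses, and calibrate with the glasses on.
3. If calibration fails, inspect for folded flaps and fog, even if the wearer sees clearly. Refitting and recalibrating is the first thing to try.
4. Validate each session, because calibration reports only success or failure, and occasional sessions pass yet track poorly. Use head-fixed targets spanning your stimulus positions and depths. Discarding the first 0.5 s of each target and analyzing the next 1 s works. Accuracy is the mean angle between the gaze and eye-to-target directions, and precision is that angle's standard deviation.

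Even after successful calibration, glasses wearers give less accurate and less precise data, with errors of 5° or more roughly ten times as often as other people. Don't count on these precautions to close the gap. Its cause is not established, though reflections, distortion, fog and frames blocking the camera are possibilities. Contact lens wearers track about as well as people without correction.

This applies to seated adults looking within ±15° of center. Other headsets, moving participants and wider gaze angles remain open, so inspect the fit and validate there too. Include glasses wearers when piloting gaze region sizes.

If validation errors are small enough to distinguish your stimuli, proceed. Otherwise, check flaps and fog, refit and measure again. Should problems persist, try the person's own contact lenses, or larger, more widely spaced targets if they can calibrate, before excluding them.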